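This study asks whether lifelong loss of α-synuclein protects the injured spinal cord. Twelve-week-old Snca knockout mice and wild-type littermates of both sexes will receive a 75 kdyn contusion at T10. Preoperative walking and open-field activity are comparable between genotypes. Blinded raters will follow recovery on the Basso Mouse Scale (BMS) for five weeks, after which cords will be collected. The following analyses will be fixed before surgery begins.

Knockouts may score about two points lower despite better sparing, probably because injury exposes weak dopamine drive. On days 7 and 14, we will therefore score both genotypes, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) or randomly assigned vehicle, and rescore after 15 minutes. Post-minus-pre changes will be tested for a genotype-by-treatment interaction. Transient, knockout-only improvement without increased movement time over 10 minutes will suggest surviving but underdriven circuits, a provisional reading given limited evidence. Recovery curves will use drug-free scores, and axon and neuron counts will determine neuroprotection.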